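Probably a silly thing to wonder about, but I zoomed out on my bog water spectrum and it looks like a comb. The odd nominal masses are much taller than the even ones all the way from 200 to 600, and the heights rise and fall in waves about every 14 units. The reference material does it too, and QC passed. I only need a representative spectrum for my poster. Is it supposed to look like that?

Yes, that's just how bog water should look, and both patterns are characteristic of natural organic matter.

The odd masses dominate because most of the molecules contain only carbon, hydrogen and oxygen. These have even nominal masses, so losing or gaining a proton in the source puts them at odd m/z. The smaller peaks at even masses are mostly the same molecules carrying one carbon-13 atom, plus compounds with one nitrogen.

The waves arise because the mixture contains families of related formulas differing by CH2, which is 14.016 mass units. Other small differences, such as exchanging CH4 for O, place several formulas at each nominal mass, and the most abundant combinations recur about every 14 units. With the reference material doing the same and QC passed, there is nothing to fix or rerun.

For the poster, pick a typical sample and plot relative intensity over about m/z 150 to 700, so the whole envelope shows. Add an inset of one odd nominal mass near the top of the envelope, about 0.3 units wide, with three or four formulas labelled, to show that each tooth of the comb is itself a cluster of peaks. Give the ionisation mode in the caption, and export as a vector graphic with thin lines so the comb doesn't print as a solid block.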